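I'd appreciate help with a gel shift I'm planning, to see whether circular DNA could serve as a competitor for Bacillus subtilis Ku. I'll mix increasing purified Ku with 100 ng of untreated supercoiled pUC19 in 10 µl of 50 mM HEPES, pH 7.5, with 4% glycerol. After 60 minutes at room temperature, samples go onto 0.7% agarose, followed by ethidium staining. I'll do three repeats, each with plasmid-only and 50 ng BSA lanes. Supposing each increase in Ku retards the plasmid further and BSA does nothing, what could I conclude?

The main question is whether slower migration must reflect bound protein. A nuclease contaminating the Ku preparation could nick pUC19, producing a slower open circle, and BSA would not control for that. However, nicking transfers DNA from the supercoiled band to one fixed open-circle position, and further nicks barely change its mobility. It would not retard the plasmid further at every Ku concentration. The buffer also has no added magnesium, which most nucleases require. Nicking is therefore an unlikely explanation, and treating one sample with SDS and proteinase K should confirm this by restoring supercoiled mobility.

Another possibility is that Ku binds only broken molecules in the plasmid preparation, since its ring normally threads onto ends. Linear DNA is usually a small fraction of such a preparation, however, and binding to it could not move the main supercoiled band. Association without ends is also physically reasonable, because B. subtilis Ku has a basic C-terminal tail that can contact DNA without threading.

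The supported conclusion would be that Ku binds supercoiled pUC19 without needing free ends, with progressively more Ku associated with each plasmid as its concentration rises. Circular DNA could therefore serve as a competitor, at least in this low-salt buffer, and should not be treated as inert carrier. The shift would not establish how well it competes against ends. That requires titrating plasmid against a labelled linear substrate at the salt concentration of the intended assay.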